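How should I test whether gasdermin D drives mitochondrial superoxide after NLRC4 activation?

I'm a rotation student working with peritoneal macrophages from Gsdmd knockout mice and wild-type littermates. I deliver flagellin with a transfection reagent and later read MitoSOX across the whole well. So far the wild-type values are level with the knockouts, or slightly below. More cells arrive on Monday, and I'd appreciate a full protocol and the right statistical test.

No statistical test will settle this from your current plates. The reader sums fluorescence from whatever cells remain, and flagellin makes wild-type cells rupture sooner than knockouts. Their wells can read low even when each remaining cell is brighter. Reading very early may miss the response, while keeping only dye-excluding cells discards those with open pores.

The useful addition is glycine, which suppresses the final rupture and leaves gasdermin D pores functioning.

1. Split each genotype into mock and flagellin groups, then split those into no glycine and 5 mM glycine.

2. Give the glycine an hour before transfection, and put it in everything those wells receive afterward, down to the final buffer. Pretreat extra wells for an hour with 20 µM MitoTEMPO, which should blunt a mitochondrial response.

3. Try six hours as a first endpoint. Save supernatants before staining and calculate lactate dehydrogenase release as 100 × (sample − mock)/(fully lysed − mock).

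4. Make sure glycine has pulled wild-type release down to around the knockout value. This is your most important control, particularly as the evidence for the approach is narrow and may not carry over to flagellin. If release stays unequal, cut the time or dose. SYTOX uptake is no guide, because the pores admit it.

5. Incubate with 2 µM MitoSOX for 30 minutes at 37°C, rinse gently and measure at 510/580 nm in imaging buffer.

6. Confirm similar cell numbers and no glycine effect on mock fluorescence. Losses through apoptosis or detachment will go uncorrected. Look under the microscope for nuclear dye as well, since protected cells can be leaky and their mitochondria depolarized.

7. Remove the blank, then divide each value by its own genotype's mock value under the same glycine treatment. Run a two-way ANOVA on independent experiments and examine the genotype-by-glycine interaction.

Wild type rising above knockout under glycine supports a gasdermin D contribution, though it won't tell you whether the pores harm mitochondria directly. A tie despite matched lysis counts against a large contribution at your endpoint.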